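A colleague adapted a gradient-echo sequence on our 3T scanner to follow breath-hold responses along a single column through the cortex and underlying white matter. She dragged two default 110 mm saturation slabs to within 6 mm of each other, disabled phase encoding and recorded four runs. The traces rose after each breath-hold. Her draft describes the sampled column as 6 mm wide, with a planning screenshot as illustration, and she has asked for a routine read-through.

The stated width needs a measurement behind it. The screenshot draws sharp borders, but saturation fades over a distance that scales roughly as slab thickness divided by time-bandwidth product. The column could be far wider than 6 mm, and because breath-holding affects the surrounding tissue too, convincing traces would not reveal this.

She should restore phase encoding, leave the timing unchanged, and image with the slabs off and on. Averaging about ten profiles across the column will give its full width at half maximum and the share of centre signal retained. That width belongs in the draft, along with the fractions of signal lying beyond it and beyond the planned 6 mm.

For future runs, she should close the gap gradually from +6 mm and keep the narrowest setting with adequate temporal SNR. Overlap may or may not be necessary, and she should pursue it only while the centre remains bright enough. Settings from 7T cannot be assumed to transfer. If narrowing costs too much signal, the remedy is to program thin, sharp inner bands with thick outer bands.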